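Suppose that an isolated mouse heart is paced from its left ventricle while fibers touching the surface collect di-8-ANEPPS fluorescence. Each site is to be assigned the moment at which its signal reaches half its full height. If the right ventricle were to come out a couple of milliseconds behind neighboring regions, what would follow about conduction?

Right ventricular signals here often comprise a fast rise of height F and a slower one of height S. Half amplitude is then F/2 + S/2, above the fast rise's midpoint, so the crossing comes later even if arrival is unchanged. Such sites trail electrodes by about 2 ms on average.

The steepest slope, however, still lies within the fast rise. Therefore, inspect for two phases and retime every site at its Savitzky–Golay derivative peak, which in practice roughly halves the error. Wherever two phases appear, require electrode confirmation before attributing this delay to conduction.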